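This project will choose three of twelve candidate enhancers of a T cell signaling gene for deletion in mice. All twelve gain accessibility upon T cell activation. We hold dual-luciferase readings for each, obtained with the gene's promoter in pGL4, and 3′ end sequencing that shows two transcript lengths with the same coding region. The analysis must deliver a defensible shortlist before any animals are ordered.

No candidate will be dropped on the existing readings alone. The SV40 polyadenylation site in pGL4 processes nearly every transcript, so an enhancer that improves cleavage at a weak site could rank last despite being active.

We will first locate the proximal site in the sequencing data. A short-isoform share below roughly 30% in most cell types will suggest that it is weak.

Each candidate will then be assessed with four native-promoter constructs. A and B will carry the SV40 site, without and with the enhancer. C and D will be the matching pair with that site completely replaced by about 100 base pairs around the proximal site, including its upstream and downstream processing elements. We will omit the remaining 3′UTR because it would introduce stability effects.

After equimolar transfection and normalization, we will calculate B/A for transcription, (D/B)/(C/A) for processing, and D/C for net output. These will be read together, since a drop in B alone inflates the processing ratio.

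Apparent processing gains will be verified using linearized plasmids, DNase-treated RNA and random-primed cDNA. Read-through, defined as qPCR signal beyond the site divided by signal within luciferase, should fall with the enhancer. Actinomycin D treatment and 5′ RACE will check that stability and the start site are unchanged.

Candidates active by either route will be perturbed in cultured T cells. We will measure total mRNA and the long-to-total ratio both at rest and after activation, because an isoform switch may require stimulation and leave the total unchanged. These endogenous effects will decide the shortlist, and the mice will receive the same measurements. We will not assume that reporter gains predict more protein.

Direct evidence for enhancer-driven processing is narrow, so we may find none. Any candidate not retested will be recorded as having no detected transcriptional enhancement, with processing untested.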